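It is easy to mistake creatine phosphate's lead in desalted yeast extract for proof that it powers protein synthesis best. In untreated extract, fructose bisphosphate can overtake it, probably because small molecules needed for glycolysis remain. More generally, a routine preparation can favour one candidate before any comparison begins.

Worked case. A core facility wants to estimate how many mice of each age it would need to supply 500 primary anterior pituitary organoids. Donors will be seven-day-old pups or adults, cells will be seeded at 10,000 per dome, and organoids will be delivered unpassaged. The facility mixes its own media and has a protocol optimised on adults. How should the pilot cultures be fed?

Unlike sources could here be assessed by a protocol tuned to one, understating what the other can deliver. Adult medium would favour adult cells as desalting favours creatine phosphate, and the facility would budget for far too many pups.

The remedy here involves subtraction, because the factor-rich adult formula suppresses neonatal outgrowth. Feed half of each preparation complete medium, and half the supplemented base with only RSPO1, EGF, p38 inhibitor and cholera toxin. The latter greatly boosts neonatal yield and leaves adult yield apparently unchanged. Run at least three preparations per age, confirm that pattern, and calculate animal numbers from the reduced medium, using it for production too.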